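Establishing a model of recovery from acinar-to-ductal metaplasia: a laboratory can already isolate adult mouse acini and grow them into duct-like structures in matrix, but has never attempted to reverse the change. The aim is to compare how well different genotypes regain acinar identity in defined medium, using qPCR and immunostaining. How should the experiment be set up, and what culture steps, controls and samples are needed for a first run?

I would induce metaplasia briefly in primary acini, switch to recovery medium, and follow recovery without passaging, which selects for growers and contaminating ducts. Pilot this with three wild-type mice before comparing genotypes, and expect partial recovery.

Save some fresh acini, then embed a few hundred clusters per 40 µl dome of growth factor reduced Matrigel in 24-well plates. Use 500 µl Advanced DMEM/F12 with glutamine, antibiotics, 0.1% BSA, insulin-transferrin-selenium and 0.1 mg/ml soybean trypsin inhibitor. Add 50 ng/ml TGF-alpha or EGF until most clusters are cystic, usually four to five days. Wash three times and call this recovery day 0.

For the recovery base, use Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM each of N-acetylcysteine and nicotinamide, 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib.

Compare continued growth factor, base alone, and base plus 10 µM dexamethasone and 0.2 µM picropodophyllin (an IGF1R inhibitor) for days 0 to 4 only. Remove both with a complete medium change, since they start redifferentiation but hinder later maturation. Your cultures may respond differently, so include an eight-day exposure arm. These are starting doses, with about 30 nM trametinib worth trying, or 10 µM DAPT if Hes1 stays high. Match DMSO, ideally at 0.1% or less, and feed every two days. Include never-stimulated wells, although matrix alone causes some metaplasia.

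Collect on recovery days 0, 4 and 8, pooling two or three domes for RNA and fixing another in 4% paraformaldehyde. Lyse fresh acini immediately because they are rich in RNase. Measure Ptf1a, Bhlha15, Cpa1, Amy2, Krt19 and Sox9 against two stable reference genes, with day 4 Fkbp5 to confirm dexamethasone activity. Stain for CPA1 or amylase, CK19, MIST1 and cleaved caspase-3, including pancreas sections and secondary-only controls. Success means acinar markers rising above day 0, since losing Krt19 alone is insufficient. If nothing recovers, shorten metaplasia induction to three days.

For the comparison, take the best condition and base alone into roughly four to six mice per genotype, processing sex-matched littermates together with one matrix lot. Score blind, treat each mouse as a replicate, and report recovery against its own fresh and day 0 samples, since resisting metaplasia can masquerade as better recovery. Photograph the same structures throughout to confirm that recovering ones were previously cystic, and add Ptf1a-CreER lineage labeling if you need proof of acinar origin.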